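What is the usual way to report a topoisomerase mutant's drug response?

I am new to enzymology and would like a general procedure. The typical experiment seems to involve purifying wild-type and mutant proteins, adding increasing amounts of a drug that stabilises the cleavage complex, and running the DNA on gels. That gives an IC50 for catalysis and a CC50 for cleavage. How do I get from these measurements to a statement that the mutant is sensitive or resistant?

You need a third quantity, which is the amount of cleavage the drug adds at saturation.

These drugs act by accumulating broken DNA, and neither of your numbers measures how much accumulates. IC50 describes the loss of catalysis, which can occur with little trapping. CC50 locates the middle of a curve however low that curve is. An unchanged IC50 together with an improved CC50 is therefore entirely compatible with resistance.

Start by verifying that both proteins work well without drug, so that you do not end up classifying a bad purification. Then titrate them side by side to saturation, using the same amounts of enzyme and plasmid.

Measure the band your drug produces, which is linear DNA for double-stranded breaks or nicked DNA for single-stranded breaks. Keep the units as percent of input DNA. Normalising each mutant to its own highest lane throws away the comparison that matters most.

Next, fit each titration to:

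cleavage = baseline + A × c^h / (CC50^h + c^h)

In this equation, c is drug concentration, h is the Hill slope, and A is the rise above that protein's own drug-free baseline. Divide the mutant's A by the wild type's, and use replicates to put an interval on the ratio. When A is tiny, expect CC50 to be poorly determined.

A sensitive mutant keeps both its rise and its potency. A much smaller rise or a much higher CC50 supports biochemical resistance. Think of roughly fivefold or more as a large loss of height, and call lesser losses partial. That guide rests on a handful of bacterial variants and is not a validated boundary. With only two normal midpoints, say that potency is retained and leave the classification open.

Where possible, confirm in cells that differ only by the mutation, bearing in mind that another sensitive target can hide resistance. None of this cleavage reasoning applies to purely catalytic inhibitors.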